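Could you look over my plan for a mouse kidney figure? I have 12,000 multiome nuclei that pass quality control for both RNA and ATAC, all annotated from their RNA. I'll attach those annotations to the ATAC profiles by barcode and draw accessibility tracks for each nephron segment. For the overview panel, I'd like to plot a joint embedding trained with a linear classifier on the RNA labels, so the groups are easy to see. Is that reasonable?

Multiome data come from capturing transcripts and accessible DNA from the same nucleus, with barcodes that tie both libraries to it. Each of your ATAC profiles therefore already has a label through its RNA partner.

A classifier loss becomes a concern when the embedding is used to infer labels for separate ATAC cells. In that task it seldom gives a clear gain, and it reduces GLUE's accuracy. Your embedding assigns no labels, so it cannot change which nuclei enter a track.

Join the two tables by sample and barcode, since barcodes can recur between runs, and confirm that each nucleus matches exactly once. Pool the fragments by RNA label, normalize for depth, and draw your tracks. Then train the embedding and color it by those same labels. State in the legend that the labels were used in training, so that readers don't take the separation between groups as independent evidence for them.

Go ahead with the barcode join and the supervised overview panel as you planned.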